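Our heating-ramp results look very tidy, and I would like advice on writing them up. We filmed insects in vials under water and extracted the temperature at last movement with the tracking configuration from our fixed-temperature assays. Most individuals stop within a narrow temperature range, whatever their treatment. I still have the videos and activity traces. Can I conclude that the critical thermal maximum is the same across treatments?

That conclusion needs checking, because animals also appear to stop together when they share an artifact or the recording ends. A noise cutoff chosen at fixed temperature may let through bubbles and flicker in warming water. One such event after coma inflates the limit by the heating rate multiplied by the delay. Overestimation is thus your likelier bias, even if this configuration scores fixed-temperature knockdown very early. Evidence for that tendency is sparse, so test it directly.

Start by plotting activity against measured temperature and replaying endpoints that come long after activity collapses. Next, send dead insects through a whole ramp and reset the cutoff to their highest signal per 15-second bin. Subtract it from the binned live traces, treating negatives as zero.

Then score part of every treatment by eye, separately for each assay type. Examine automated minus manual values, and test whether method matters and whether it interacts with treatment.

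Finally, analyse distance moved and last midline crossing, counting animals that never cross. Either measure may uncover a treatment effect that last movement conceals.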